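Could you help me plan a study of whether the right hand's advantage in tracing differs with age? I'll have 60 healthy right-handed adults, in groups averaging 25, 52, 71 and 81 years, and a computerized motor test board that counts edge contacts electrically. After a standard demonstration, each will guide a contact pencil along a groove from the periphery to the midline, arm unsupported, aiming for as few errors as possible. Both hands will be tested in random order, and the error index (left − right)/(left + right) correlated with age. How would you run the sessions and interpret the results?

Tracing is self-paced, so participants can buy accuracy by slowing down. Older people probably will be slower, but your index compares each person's two hands, so slowing that cuts both error counts proportionally cancels out. To mimic a lost advantage, they would have to slow the left hand selectively, and much more than young adults do. With the same instruction for both hands and randomised order, I wouldn't expect that to drive the result.

Standardise seating, lighting and vision correction, and mirror the path so that each hand moves towards the midline. Give equal practice, then about three trials per hand with rests, logging contacts and completion time as usual. Sum each hand's errors before calculating the index, since small counts make it unstable.

Positive values indicate right-hand superiority. Report the correlation with age and its confidence interval, alongside raw errors for each hand. A decline towards zero means that the right hand's accuracy advantage is smaller in older adults, while a flat, positive index suggests that it is maintained.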